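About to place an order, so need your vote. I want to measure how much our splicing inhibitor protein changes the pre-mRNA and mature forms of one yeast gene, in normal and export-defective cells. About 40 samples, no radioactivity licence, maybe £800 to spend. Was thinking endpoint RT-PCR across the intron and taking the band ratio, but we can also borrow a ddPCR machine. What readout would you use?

My vote is SYBR RT-qPCR, with an intron-exon primer pair for pre-mRNA and an exon-junction pair for mature mRNA. Endpoint ratios favour the shorter product and hide which form changed.

Forty samples should just fit £800, including DNase, RT and master mix. Use random hexamers, since export defects alter poly(A) tails, and normalise each form to a Pol III RNA such as SCR1. Include no-RT controls, because genomic DNA looks exactly like pre-mRNA. Before running everything, check efficiencies and confirm that the junction pair doesn't amplify genomic DNA. Also check that export-defective cells without inhibitor keep ample mature mRNA, since nuclear exosome decay can deplete it and mask repression. This doesn't always happen, but if it's scarce, harvest earlier or test whether rrp6Δ restores it.

Borrow the ddPCR machine if pre-mRNA comes up beyond about Ct 30 or you need to resolve changes below about 1.5-fold. At several pounds per well, I'd save it for the key samples.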